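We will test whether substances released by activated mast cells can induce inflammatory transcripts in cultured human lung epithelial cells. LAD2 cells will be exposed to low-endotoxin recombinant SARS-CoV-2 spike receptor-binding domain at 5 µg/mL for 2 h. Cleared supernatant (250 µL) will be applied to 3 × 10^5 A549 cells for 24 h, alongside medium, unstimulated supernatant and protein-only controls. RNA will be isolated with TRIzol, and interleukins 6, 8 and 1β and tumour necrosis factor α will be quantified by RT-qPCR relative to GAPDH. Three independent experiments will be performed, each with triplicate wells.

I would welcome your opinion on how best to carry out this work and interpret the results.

Let's follow what reaches the A549 cells: mast cell products, leftover receptor-binding domain and LAD2 medium. Could the last two explain a response? They would have to induce transcripts about as strongly as the stimulated supernatant does. That is unlikely with low-endotoxin protein, and our protein-only and unstimulated supernatant controls would reveal it. We should make the protein-only control in LAD2 medium, incubate it for the same two hours, and match the final protein concentration and medium fraction across the relevant wells.

Next, we might wonder whether a response would be peculiar to A549, which is a carcinoma line. To mislead us, it would have to respond through pathways that normal lung epithelium lacks. Yet responses to histamine, tryptase and TNF are shared by primary airway cells. The size and pattern may differ, but that does not undermine a test of whether mast cell products can induce these transcripts. Primary cells would be a later extension.

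We also need to know that the mast cells were activated, particularly if the result is negative. Measuring β-hexosaminidase release in a spare aliquot, with substance P as a positive control, settles whether they degranulated. Two hours mainly captures granule contents and rapidly made mediators, which suits our question.

So we can go ahead as designed. We should keep the final well volume constant, include TNF-treated A549 cells as a positive control, check that GAPDH is stable, and analyse ΔCt values from the three independent experiments. If activation occurs, IL-6 and IL-8 are the likeliest to rise clearly, while IL-1β and TNF may start near the detection limit and give noisier fold changes. Induction above both unstimulated supernatant and protein alone would support the conclusion that substances released by the stimulated mast cells induce inflammatory transcripts in these cells, though it would not identify the mediator.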